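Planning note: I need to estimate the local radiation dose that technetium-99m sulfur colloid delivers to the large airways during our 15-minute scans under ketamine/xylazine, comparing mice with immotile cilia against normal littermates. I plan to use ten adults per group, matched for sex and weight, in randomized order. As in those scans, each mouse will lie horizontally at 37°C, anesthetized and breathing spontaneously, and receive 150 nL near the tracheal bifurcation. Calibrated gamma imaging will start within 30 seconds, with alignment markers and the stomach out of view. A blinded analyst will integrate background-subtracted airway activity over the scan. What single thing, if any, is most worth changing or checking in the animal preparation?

The quantity required is the airway dose during these particular scans, which depends on how much activity is deposited and how long it stays. The preparation should therefore be judged by whether it reproduces that residence time.

At delivery, some of the 150 nL may remain in the catheter, but calibrated imaging measures what actually arrived. The delay of up to 30 seconds is only about 3% of the scan, leaving little unobserved exposure. Physical decay, with a six-hour half-life, removes about 3% of the activity by the end and is already represented in the recorded counts.

Once deposited, sulfur colloid is not appreciably absorbed into blood, and such a small volume is unlikely to flood distal airways or drain far in a horizontal mouse. It mainly stays put or travels toward the larynx on mucus. Ketamine/xylazine can slow that transport, making normal mice retain more and resemble their immotile littermates. This would undermine a study of awake clearance, but the scans of interest use the same anesthetic, so any extra retention contributes to the real dose. Lighter anesthesia would estimate the wrong exposure. Temperature, posture and spontaneous breathing likewise match the scans.

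Colloid reaching the pharynx may pool there or be swallowed. Pharyngeal activity lies above the airway region, which the markers help locate. The esophagus does overlap the trachea, but swallowing is infrequent under anesthesia and passage is normally brief, so it should add little to a 15-minute integral. Anything reaching the stomach is out of view. Converting the remaining activity to absorbed dose requires assumptions about tissue geometry and short-range electrons, but changing the preparation would not remove those.

The risk that the animal preparation materially biases the intended estimate is low, and it should go ahead unchanged.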